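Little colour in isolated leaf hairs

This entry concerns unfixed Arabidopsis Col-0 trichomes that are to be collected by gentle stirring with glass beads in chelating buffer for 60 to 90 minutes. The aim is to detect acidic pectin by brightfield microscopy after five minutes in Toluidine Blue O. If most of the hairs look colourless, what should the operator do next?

Repeat the stain with an incubation of at least 60 minutes. Stirred Col-0 trichomes contain pectin but mostly stay pale at five minutes, a time that is enough for most vortexed ones. Both kinds are pink-purple after an hour.

Add 20 µL of dye, conventionally 0.02% (w/v) in water, to 20 µL of suspension. Keep the mixture dark at room temperature. Use the same release and stain for everything you will compare.

A user asks, "Can I count on that, and what if mine are still pale?"

You can rely on it to colour stirred Col-0 preparations, though not necessarily every last hair. If most stay pale, try 120 minutes and put another portion in Ruthenium Red, which also stains pectin. Check both dyes on Col-0 trichomes vortexed for three 30-second bursts. Accept pink-purple or red in the hair itself as pectin, and ignore attached clumps. If the control colours and your sample takes neither dye, measure pectin chemically before declaring it missing.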